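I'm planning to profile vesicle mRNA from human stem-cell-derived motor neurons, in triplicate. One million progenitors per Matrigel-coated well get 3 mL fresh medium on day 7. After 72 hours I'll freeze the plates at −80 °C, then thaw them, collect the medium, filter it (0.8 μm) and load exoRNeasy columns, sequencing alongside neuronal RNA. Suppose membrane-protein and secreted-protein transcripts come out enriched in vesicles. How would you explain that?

I'd put it down mainly to rough endoplasmic reticulum released from broken neurons, because you're freezing the plates with the medium still on the cells.

Freezing and thawing without cryoprotectant will rupture much of the culture, so you'll be collecting a dilute lysate. Transcripts for membrane and secreted proteins are translated on the ER, which fragments into microsomes, roughly 100 to 300 nm across, with ribosomes and mRNA attached. Those would pass a 0.8 μm filter, and exoRNeasy binds membrane particles without regard to their origin. Soluble cytosolic transcripts would tend to wash through, producing just the enrichment you describe.

Could it be only a minor contribution? I doubt it. A million cells hold micrograms of RNA, while their secreted vesicles probably supply nanograms at most, so even 1% release could swamp the signal. All three replicates would share the artefact.

Collect medium from live cultures, spin at about 300 × g and then 2,000 × g, and filter before freezing. Check that calnexin is depleted, and only consider selective packaging if the enrichment survives.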